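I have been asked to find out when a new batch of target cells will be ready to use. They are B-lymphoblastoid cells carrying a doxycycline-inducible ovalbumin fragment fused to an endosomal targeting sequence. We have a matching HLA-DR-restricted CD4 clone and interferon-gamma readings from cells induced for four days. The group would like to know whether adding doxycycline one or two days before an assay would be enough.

Induction can mislead when the question is how quickly class II epitopes are replenished from a stable nuclear protein, since slow feeding from an accumulating pool adds days. That calls for acid stripping cells that already present, for 20 minutes on ice, and following recovery. Our antigen goes directly to endosomes, however, and readiness after induction is all we need. I will run the ordinary time course, staggering doxycycline to give 0, 12, 24, 48 and 96 hours, then fix the cells and compare recognition at a nonsaturating target dose.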